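Buffers and salts are often so concentrated that their minor effects become major ones.

Bacillus cultures make less of the surfactant surfactin in concentrated MES buffer than in MOPS at the same starting pH, possibly through MES itself or a contaminant. Choosing MES for acidic cultures makes acidity look harmful.

Gold nanoparticles release dye from lipid vesicles in saline, but hardly at all in sucrose, possibly because salt stiffens the membrane. Testing only saline overstates what particles do alone. In both cases, the medium shapes the result.

**Exercise**

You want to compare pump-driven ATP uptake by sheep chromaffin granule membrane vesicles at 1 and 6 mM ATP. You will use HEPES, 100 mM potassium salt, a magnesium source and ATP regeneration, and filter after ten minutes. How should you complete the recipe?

**Solution**

The bulk salt, like MES or saline above, could act unnoticed. Choosing KCl might make active vesicles seem dead. In cattle, excess chloride abolishes uptake while largely sparing membrane potential. The optimum also rises with ATP, for unknown reasons, from about 5 mM at 1 mM ATP to perhaps 10–20 mM at 6 mM.

Check whether sheep agree. Titrate chloride from 0 to 100 mM at each ATP level, sampling closely below 20 mM. Balance with gluconate, subtract bafilomycin blanks and compare the peaks. Choose magnesium acetate and creatine phosphate with creatine kinase, since sulfate, phosphate and phosphoenolpyruvate inhibit bovine uptake.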